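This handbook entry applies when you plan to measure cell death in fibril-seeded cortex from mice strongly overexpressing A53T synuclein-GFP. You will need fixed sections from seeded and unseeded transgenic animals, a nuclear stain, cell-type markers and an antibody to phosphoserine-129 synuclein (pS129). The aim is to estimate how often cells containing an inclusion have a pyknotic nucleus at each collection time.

1. Mark compact GFP blind to pS129, using thresholds from unseeded animals, because requiring pS129 may exclude dying cells.
2. Score pS129 and nuclei, then compare each mouse's pyknotic fraction with and without the requirement to measure its effect.
3. Separate cell types and times, since astrocytes hold most late inclusions and non-neuronal hosts far outlive neurons.
4. Check negatives for amyloid dye binding and engulfment, to avoid counting debris.
5. Report both estimates. If dye-positive, unengulfed negatives raise the figure, try defining inclusions by GFP morphology.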